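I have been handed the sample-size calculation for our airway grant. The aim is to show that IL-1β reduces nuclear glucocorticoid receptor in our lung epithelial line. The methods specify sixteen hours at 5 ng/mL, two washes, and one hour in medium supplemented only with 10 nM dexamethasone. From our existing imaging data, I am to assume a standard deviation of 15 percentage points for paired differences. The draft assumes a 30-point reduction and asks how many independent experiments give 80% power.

I could enter 30 and 15 into the calculator, but first I need to know which schedule that 30 belongs to. It describes cytokine present overnight and still present with the steroid. Our challenge medium has none. For that schedule I should expect a difference near zero, and a handful of experiments would have little chance of detecting whatever remains.

Could overnight receptor depletion carry the effect through the washes? I shouldn't count on it. The depletion is modest and need not leave a measurable nuclear deficit.

So I'll amend the methods to put 5 ng/mL IL-1β in the dexamethasone medium, and make continuous exposure versus steroid alone the primary comparison. Now the standardized effect is 30/15 = 2, and a two-sided paired t test at 0.05 needs five experiments to exceed 80% power.

The 30 comes from thin evidence, so I'll pilot it and budget for a 20-point effect, which needs about seven. I'll keep pretreatment-only and co-treatment-only arms as secondary comparisons, without treating a nonsignificant result there as proof of no effect.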